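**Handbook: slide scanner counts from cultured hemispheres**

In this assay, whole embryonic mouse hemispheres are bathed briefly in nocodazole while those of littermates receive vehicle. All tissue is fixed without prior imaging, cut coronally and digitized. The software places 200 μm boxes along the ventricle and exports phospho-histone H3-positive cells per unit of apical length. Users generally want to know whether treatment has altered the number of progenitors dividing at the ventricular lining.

1. **Open the full scans at matched coronal levels.** Nocodazole can leave the wall thinner and its lining roughly 1.2–1.3 times longer. Each box then captures about 20% fewer mitoses through spreading alone, which the export cannot reveal.
2. **Outline the lining between matched anatomical landmarks.** With no pretreatment images, control littermates provide the reference length.
3. **Set s = treated length / control length, and multiply treated exports by s.** This undoes the dilution. Counting every apical mitosis from one landmark to the other is equivalent.
4. **Inspect wall thickness and ZO-1 whole mounts.** Experience elsewhere is mixed, so confirm spreading locally. Endfoot area increasing by about s² suggests equal spreading through the section plane, in which case multiply by s² instead, provided section thickness is constant.
5. **Save the original density, the factor and the corrected value.** Include uncertainty in s in the comparison, because littermates differ in size.
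6. **Draw conclusions only from the corrected difference.** A shortfall may reflect impaired nuclear migration, but measuring that takes live tracking because mitosis may also last longer.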